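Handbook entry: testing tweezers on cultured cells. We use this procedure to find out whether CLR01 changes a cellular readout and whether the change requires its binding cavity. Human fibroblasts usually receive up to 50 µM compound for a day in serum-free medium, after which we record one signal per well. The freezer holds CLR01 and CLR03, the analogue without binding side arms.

Most people first pair every CLR01 dose with equal CLR03. However, the control can be the more toxic compound. In serum-free foreskin fibroblasts, expect CLR03 to lower 24-hour MTT viability above about 16.7 µM, while CLR01 is tolerated up to 50 µM.

1. Titrate both compounds at your own cell density, medium and exposure time, including several doses between 15 and 50 µM. The limit above rests on little evidence.
2. Count nuclei alongside MTT, because MTT reports metabolism.
3. Give each compound its own ceiling by a preset rule, such as 90% of vehicle viability, since tolerance of one does not predict tolerance of the other.
4. Compare equal doses only within both ceilings, typically 5 and 15 µM. Damaged control wells lose signal and make real inhibition look nonspecific.
5. Compare higher CLR01 doses with vehicle, measuring viability in parallel. They lack a matched control, so report cavity dependence as untested for effects seen only there.
6. Do not simply add serum for protection, because 20% fetal calf serum stops CLR01's antiviral activity.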